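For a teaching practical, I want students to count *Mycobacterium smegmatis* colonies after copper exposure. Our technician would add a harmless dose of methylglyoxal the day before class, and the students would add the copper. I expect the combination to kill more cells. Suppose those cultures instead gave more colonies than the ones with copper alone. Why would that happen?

That would match hands-on experience with *M. tuberculosis*, where methylglyoxal given beforehand protects, although it strongly increases killing when given with copper. It might induce cellular defenses, or it might form copper-binding products in the medium, but neither idea has been tested.

Your species needs its own pilot. Divide one culture, add methylglyoxal 24 hours early or alongside partly lethal copper, and give both halves copper together. Include controls for each timing and repeat independently. This reveals whether timing matters, though not why. Build the class around whichever schedule kills more than copper alone.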